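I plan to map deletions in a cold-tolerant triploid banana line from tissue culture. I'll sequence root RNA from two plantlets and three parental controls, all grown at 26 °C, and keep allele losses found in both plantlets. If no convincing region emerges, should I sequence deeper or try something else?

Notice that your candidates must pass an all-or-nothing test before anyone inspects them. Such tests systematically lose real cases that depart from the expected pattern. In larval zebrafish, rejecting every cell with a heart-muscle signal also removes some of the heart's true outer-layer cells, which glow weakly for unknown reasons.

Your exceptions would be deletions that one plantlet lacks, or carries in only some cells. Both occur in cultured banana, so you could miss a deletion that most of the line carries, however deeply you sequence.

Reanalyse first, requiring agreement only for point markers. Compare each plantlet alone with the parent, and retain stretches of adjacent genes showing allele loss, even partial loss. Then genotype two sites per stretch in genomic DNA from dozens of plantlets, sampling roots, stems and leaves, with parental controls.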